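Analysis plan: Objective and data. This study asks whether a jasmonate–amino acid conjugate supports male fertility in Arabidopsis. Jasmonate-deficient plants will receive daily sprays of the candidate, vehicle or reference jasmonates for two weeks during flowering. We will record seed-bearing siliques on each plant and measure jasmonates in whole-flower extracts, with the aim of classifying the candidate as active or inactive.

Siliques form when an active compound reaches responsive stamens inside closed buds, so sterility can reflect failed delivery. Sprayed methyl jasmonate rescues reliably, free jasmonic acid poorly, and the active hormone jasmonoyl-isoleucine (JA-Ile) hardly at all.

Because evidence for this pattern is limited, we will pilot 500 µM JA-Ile on at least six plants. A negative candidate result will be interpreted only if identically applied JA-Ile rescues reproducibly. Otherwise, we will record it as inconclusive and change the delivery or readout. Neither methyl jasmonate rescue nor detection in flower extracts will waive this requirement.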